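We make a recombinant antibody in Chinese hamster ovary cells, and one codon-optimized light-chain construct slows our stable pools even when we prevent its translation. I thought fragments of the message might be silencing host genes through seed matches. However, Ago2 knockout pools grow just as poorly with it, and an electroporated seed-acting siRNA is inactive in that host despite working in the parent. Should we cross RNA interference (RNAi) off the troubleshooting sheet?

Leave it on for one more experiment. Your message is made continuously, whereas the siRNA arrived in a single pulse. An Ago2 knockout can lose its response to a synthetic duplex and still respond to expressed shRNAs, presumably because the other Argonautes also repress through seeds. The evidence is limited and inconsistent across labs, so establish whether your hamster cells behave this way.

Build stable pools in both hosts with a scrambled hairpin and at least two shRNAs known to act through their seeds in hamster cells. Keep the backbone comparable, and use your usual selection and culture duration. Measure expression, then normalize each pool's growth to the scrambled pool of the same host.

Look at the shRNAs first. If knockout restores growth in those pools but leaves the light-chain pool slow, you can reasonably move RNAi down the sheet. If either shRNA still slows growth, this host cannot settle the matter. Record "Ago2 not required," then delete Ago1 and Ago3, monitor Ago4, and test the same hairpins again.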